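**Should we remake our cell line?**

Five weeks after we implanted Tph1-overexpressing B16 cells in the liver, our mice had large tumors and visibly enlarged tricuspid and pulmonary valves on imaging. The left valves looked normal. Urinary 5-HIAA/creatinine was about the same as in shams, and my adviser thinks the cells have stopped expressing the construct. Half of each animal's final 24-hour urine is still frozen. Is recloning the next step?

Test that leftover urine for serotonin before you reclone. Remodeling confined to the right valves suggests your cells are working, and mice can develop it with little change in 5-HIAA. Some of the excess may leave as a glucuronide, although this has not been demonstrated in the model.

Spin the thawed urine (2,000 × g, ten minutes, 4°C) and lower its pH to 2–3. Measure unconjugated serotonin using C18 HPLC with electrochemical detection and standards spanning 50–5,000 nM. Try some sham urine first to check sensitivity and dilution, as you will be working at trace levels. With creatinine from the same tube, compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] for every mouse.

If tumor mice exceed shams and higher values accompany larger right valves, you have good support for keeping the line, whatever 5-HIAA shows. This pattern has limited evidence behind it and does not appear in every lab, so plot both markers against your own valve volumes. If serotonin is also flat, go back and check Tph1 expression in the tumors.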